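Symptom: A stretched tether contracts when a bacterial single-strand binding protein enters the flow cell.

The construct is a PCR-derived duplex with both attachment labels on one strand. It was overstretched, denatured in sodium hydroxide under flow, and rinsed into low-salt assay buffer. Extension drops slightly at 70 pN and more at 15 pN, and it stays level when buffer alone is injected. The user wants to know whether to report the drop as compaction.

Report it as compaction, calculated at each force as (bare extension − bound extension)/number of nucleotides. That reading becomes unsafe when a melted duplex retains its slack complement, because protein can couple the strands so that each bears half the tension and stretches less. The resulting drop is roughly 0.05 nm/nt at 80 pN. Here, the alkali wash carried away the unanchored strand, leaving nothing to share the load. No correction or additional substrate is needed. Quote the force beside each value, since tension opposes compaction.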